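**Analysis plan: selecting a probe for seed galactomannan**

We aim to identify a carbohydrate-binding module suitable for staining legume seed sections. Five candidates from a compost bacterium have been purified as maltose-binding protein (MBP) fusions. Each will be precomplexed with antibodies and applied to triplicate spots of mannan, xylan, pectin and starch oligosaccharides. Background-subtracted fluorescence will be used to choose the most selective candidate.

Adding 10 mM maltose is the customary way to suppress MBP binding. However, the tag prefers longer starch fragments and can remain on them, making a selective probe look cross-reactive. We will therefore compete with maltotriose, which binds MBP about six times more tightly.

**Conditions.** Fusions will be preincubated for 15 minutes and applied in PBS, pH 7.4, containing 0.1% BSA and 10 mM maltotriose. All washes will contain 1 mM maltotriose.

**Acceptance.** Because these concentrations have not been optimized, equimolar MBP will be processed identically with and without competitor, using an antibody confirmed to recognize ligand-bound MBP. A run passes if the tag's maltodextrin signals appear only without competitor. Residual signal will trigger a repeat with less protein or more maltotriose in the washes.

**Scoring.** A hit requires three positive replicates and a negative blocked tag control. Blank starch spots will be scored as undetermined, because maltotriose may also inhibit the module. The chosen candidate will be checked for starch binding under a different tag.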